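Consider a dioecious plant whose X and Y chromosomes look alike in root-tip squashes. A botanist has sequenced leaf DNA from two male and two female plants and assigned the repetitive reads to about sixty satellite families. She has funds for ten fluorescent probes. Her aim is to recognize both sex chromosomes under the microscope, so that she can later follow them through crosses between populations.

Shotgun sequencing samples copies wherever they lie. A family with autosomal total A contributes A_male + X + Y in males and A_female + 2X in females. After normalizing to library size, the male/female ratio is:

R = (A_male + X + Y) / (A_female + 2X)

Subtracting one gives:

R − 1 = [(Y − X) + (A_male − A_female)] / (A_female + 2X)

The denominator shows dilution: with A = 98X in both sexes, Y = 7X yields just 1.06. The first difference vanishes for equal arrays, even on opposite arms. The second shows that an autosomal polymorphism can produce the highest ratio, with megabases of excess.

She should therefore choose at least five probes regardless of R. Families sex-linked in relatives come first, then those clustering with ribosomal DNA, then highly and moderately abundant tandem repeats. The others go to families with R ≥ 2, no female reads or R < 0.75, most abundant first, retaining rare, strongly male-biased ones as possible Y-exclusive probes.

This split rests on few species, so she should confirm each pattern in several plants per sex.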